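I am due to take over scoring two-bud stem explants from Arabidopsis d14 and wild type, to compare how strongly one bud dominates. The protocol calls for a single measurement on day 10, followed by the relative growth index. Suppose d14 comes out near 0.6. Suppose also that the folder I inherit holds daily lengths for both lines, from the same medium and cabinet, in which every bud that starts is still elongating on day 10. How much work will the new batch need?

A score near 0.6 means that the two buds finish at fairly similar lengths. That would mislead me if one had dominated and stopped, and the other had then caught up. Explants of Arabidopsis SIP1pin1smxl678 often do exactly that, and their final lengths conceal the early dominance.

That sequence needs a leader that stops before scoring. The daily records would already exclude it for my two lines, under my conditions and over my ten days. This also fits d14's known behaviour, since such handovers are not evident in that line over 10–12 days. I have no reason to repeat the daily measurements.

I will measure both buds on day 10 and divide the longer length by the sum of the two. I will include only explants with an active bud, as usual, and report the percentage active separately. If d14 scores below wild type, I will report that its buds share growth more evenly, with less dominance by one. The protocol goes ahead as written.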